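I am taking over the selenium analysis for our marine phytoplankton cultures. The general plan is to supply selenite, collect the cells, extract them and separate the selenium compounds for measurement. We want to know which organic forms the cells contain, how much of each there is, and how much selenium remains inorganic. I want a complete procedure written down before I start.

The wash needs the most thought. Repeated isotonic washing sharply reduces extract selenite, and including phosphate reduces it again, with little change in organic selenium. If I simply rinsed and reported "intracellular" values, both my selenite amount and my organic share would reflect that choice. Trapped medium and cell surfaces are the likely sources of what is removed, although loss from inside has not been excluded.

1. I will harvest by centrifugation at 5,700 × g for 20 minutes at 4 °C. GF/C filters leave more selenite, sometimes severalfold, even with extra washing.
2. I will resuspend the cells in an ice-cold solution of 0.6 M NaCl, 2.38 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5.
3. I will spin them at 3,800 × g for 10 minutes at 4 °C and remove the supernatant.
4. I will perform steps 2 and 3 twice more.
5. Because we want the inorganic portion too, I will take parallel pellets through phosphate-free washes.
6. I will extract both sets identically and check the selenite peak by adding standard.

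This behavior is established in *Effrenium voratum* and non-calcifying *Gephyrocapsa huxleyi* in stationary phase at 100 µg Se/L, far more than the ocean contains. For anything else, I will first divide one culture into triplicate pellets for each wash, keeping pH, osmolality, timing and extraction equal. I will run a cell-free medium blank and normalize peaks to recovered cells.

A fall confined to selenite means I can use phosphate for the organic analysis, without telling me where that selenite sat. A fall in organic peaks too suggests leakage, so I would drop phosphate. With no change in selenite I would stay with plain saline, though external selenite could have survived both treatments.

Wherever phosphate proves suitable, I will use it and report putative, wash-resistant selenite with the plain-wash figures beside it.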